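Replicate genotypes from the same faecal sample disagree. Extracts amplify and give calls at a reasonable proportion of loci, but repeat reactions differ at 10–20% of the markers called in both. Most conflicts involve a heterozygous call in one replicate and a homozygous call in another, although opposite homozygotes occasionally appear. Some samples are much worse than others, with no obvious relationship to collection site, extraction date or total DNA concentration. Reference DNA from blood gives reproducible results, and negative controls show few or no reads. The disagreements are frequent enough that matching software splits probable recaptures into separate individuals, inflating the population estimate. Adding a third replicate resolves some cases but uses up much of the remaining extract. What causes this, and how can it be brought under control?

This is almost certainly allelic dropout from too few host DNA copies entering each reaction. Total concentration mostly measures microbial and dietary DNA, so it won't predict this. Opposite homozygotes arise when each replicate loses a different allele.

Low read depth, inhibition and mixed samples are less likely contributors. Conflicts confined to shallow loci call for more sequencing, while conflicts at high depth implicate template. Improvement after fivefold dilution indicates inhibitors, which need a cleanup. Excess heterozygosity with skewed allele ratios suggests a mixture, which should be excluded.

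1. Measure host DNA with a short nuclear qPCR, and plot it against existing replicate disagreement to set a cutoff. Expect trouble below a few hundred picograms per reaction.
2. For weak extracts, increase template volume or concentrate them. Two well-supplied reactions beat three starved ones, and extra cycles cannot restore missing alleles.
3. Run duplicates, reserving a third for borderline samples. Accept heterozygotes seen twice, require three concordant calls for homozygotes in weak samples, and leave conflicts missing or use genotype likelihoods.
4. Remove consistently unreliable loci, and require around 10 to 20 reads per call.
5. Match with an error-tolerant method, calibrated on your replicates and known relatives. Never accept a new individual from one poor sample.

Re-extract persistent failures from the dung surface, or drop them. If you can collect fresh, firm pellets in future, try shaking each in lysis buffer on the spot and freezing only the wash. This can give far more complete genotypes than scraping stored pellets, but check that replicate agreement improves in your species too.

Start with the rematching, since it costs no extract and should reunite many split recaptures.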